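Tests that share a weak point tend to fail together, and their joint failure looks like confirmation.

In cultured neurons, blocking internal stores may abolish a calcium rise while blocking surface channels does nothing. Both results seem to exclude entry from outside. Yet both are read in cell bodies, and a direct uptake assay can reveal entry that they miss, probably on the branches.

In blood cultures, two different stains may show no organisms although yeasts later grow. Each stain examines a tiny drop, and sparse or clumped cells are possibly absent from both. As with the neurons, changing the reagent leaves the sampling limitation in place.

**Worked case**

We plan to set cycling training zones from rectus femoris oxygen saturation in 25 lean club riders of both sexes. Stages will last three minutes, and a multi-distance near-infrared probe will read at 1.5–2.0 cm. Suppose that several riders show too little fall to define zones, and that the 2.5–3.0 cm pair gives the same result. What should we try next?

Switching pairs resembles switching blockers or stains, since much of the sampling is unchanged. Here, though, the trouble is what gets included. Both pairs reach muscle, but both also take in fat, whose saturation changes less with exercise. The slope method cancels thin skin pigment, whereas millimetres of fat probably compress both responses. Riders could be wrongly labelled as poor at extracting oxygen.

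Matching falls thus leave dilution untested, even in lean riders. Unlike the uptake assay or the culture, the next step must be indirect, because this probe offers no muscle-only reading. Measure adipose thickness at the probe site in all 25, and regress each pair's fall, from light exercise to exhaustion, on it. Compare total hemoglobin as well, since an excess at the longer pair suggests layering. If the small falls belong to riders with thicker fat, describe them as probably attenuated, and do not turn the fitted slope into a correction factor.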